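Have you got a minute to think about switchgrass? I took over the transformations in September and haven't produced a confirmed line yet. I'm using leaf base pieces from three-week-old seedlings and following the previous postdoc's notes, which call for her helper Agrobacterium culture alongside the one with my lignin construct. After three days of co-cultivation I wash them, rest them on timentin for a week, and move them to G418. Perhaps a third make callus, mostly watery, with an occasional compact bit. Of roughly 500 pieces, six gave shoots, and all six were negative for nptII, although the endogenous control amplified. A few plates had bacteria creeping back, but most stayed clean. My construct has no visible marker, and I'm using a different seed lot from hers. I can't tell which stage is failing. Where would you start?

I'd start with the helper strain. Assuming it carries morphogenes such as Wus2/Bbm (check the map), leaf pieces depend on it to make embryogenic callus, and mostly watery growth suggests they aren't getting that push. Your six shoots are probably escapes, provided the nptII PCR detects a little plasmid spiked into plant DNA.

These are the likely causes, in order:

- The helper has deteriorated or delivery is poor. Restreak both strains from her frozen stocks and verify the plasmids by digest or sequencing. Use fresh cultures at about OD600 0.5 with 200 µM acetosyringone, and co-cultivate at 21 to 23°C. Without a recorded ratio, compare 1:1 and 9:1 construct to helper.
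- The tissue is unresponsive. Switchgrass outcrosses, so seed lots and individual seedlings differ. Try her lot, and take only the lowest centimetre or so of inner leaf from seedlings about two weeks old.
- The helper makes too little WUS. It has to stimulate neighbouring cells that received only your construct, so check which promoter drives Wus2. A weak one such as Axig1 may fall short, though that's uncertain in switchgrass. If that's what you have, compare it with a strongly expressed Wus2 before scaling up. This is unlikely if the same helper gave her lines.
- Selection is leaky. Test uninfected callus on 0, 25, 50, 75 and 100 mg/L G418, then use the lowest dose that stops growth, including during regeneration.

To separate these, run about 40 pieces per treatment, with both seed lots if possible:

- Infect with a GUS-intron or fluorescent reporter in your usual strain, and score at three to five days. Little signal means poor delivery.
- Compare helper alone with uninfected pieces, both without G418. A working helper should give clearly more compact, embryogenic growth within three to four weeks. If only her lot responds, blame the seed.
- Run your usual mix with and without G418. If the other controls work but embryos form only without selection, suspect your construct strain, its nptII cassette, too high a dose or too little WUS reaching neighbouring cells.

The occasional bacterial regrowth is unlikely to explain this, but keep timentin in throughout selection. Meanwhile, start embryogenic callus from mature seed, ideally Alamo or Performer. It takes a few months, but gives you a proven target that needs no helper.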